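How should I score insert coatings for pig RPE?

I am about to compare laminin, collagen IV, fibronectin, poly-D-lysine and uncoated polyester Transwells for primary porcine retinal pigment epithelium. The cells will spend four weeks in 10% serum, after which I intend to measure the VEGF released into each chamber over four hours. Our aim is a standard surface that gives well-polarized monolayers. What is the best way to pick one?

Best answer: Most people would start by taking the highest basal:apical VEGF ratio, and that can hand the win to uncoated inserts. In your system at day 28, laminin reads roughly flat and poly-D-lysine reads backwards, yet both have the membrane protein bestrophin-1 (BEST1) correctly enriched basolaterally. The reason is unsettled, and secretion may really be less basal.

So locate BEST1 before dropping any coating. Stain 10 µm cryosections, image at 63×, and divide basolateral intensity per area by apical intensity per area. Anything above one indicates basolateral enrichment. This distinguishes few surfaces, so report it with VEGF (as amounts, meaning concentration times volume) and weigh transepithelial resistance and morphology to choose.

Unless those argue otherwise, make laminin your standard, at 20 µg/mL and 100 µL/cm². Seed in 10% serum and drop to 5% after three days, which roughly triples day-28 resistance. Repeat the stain in 5%, where localization is unproven, and seed extra inserts to cover the fifth or so that won't become confluent.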